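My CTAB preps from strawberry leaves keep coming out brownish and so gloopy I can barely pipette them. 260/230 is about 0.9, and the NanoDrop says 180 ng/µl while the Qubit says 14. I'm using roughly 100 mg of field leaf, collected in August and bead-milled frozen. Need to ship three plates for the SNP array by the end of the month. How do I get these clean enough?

Add a sorbitol wash before lysis. The gloop is polysaccharide, the brown is oxidised phenolics, and the Qubit is the reading to believe.

Use 30 to 50 mg of the youngest folded leaves. Wash the milled powder in 1 ml of cold 0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA, 1% PVP-40 and fresh 1% mercaptoethanol (in the hood). Spin at about 3,000 g for five minutes, discard the liquid and repeat until it's no longer slimy.

Extract in CTAB with 2% PVP and 2 M NaCl, do two chloroform extractions, precipitate with room temperature isopropanol and wash twice in 70% ethanol.

Try eight samples first, aiming for 260/230 above 1.8 and your provider's minimum by Qubit. If they fail, ask the provider to extract from freeze-dried leaf.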